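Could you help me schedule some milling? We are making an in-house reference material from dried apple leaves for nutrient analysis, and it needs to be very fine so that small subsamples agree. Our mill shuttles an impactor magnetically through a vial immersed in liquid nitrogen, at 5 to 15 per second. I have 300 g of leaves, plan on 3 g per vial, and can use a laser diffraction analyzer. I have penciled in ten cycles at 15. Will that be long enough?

I would spend the first few vials on the rate, because it may matter more than any added time. With a magnetic drive, size can fall as the rate rises and then climb again. At 15 you could get particles about twice the diameter available at a moderate setting. Ten cycles might do no better than four, and very long runs can make the powder coarser.

Here is the order I suggest.

1. Make a baseline powder. Use your intended vial and 3 g of leaves, precool for 5 minutes, and give it four 3-minute cycles at 10 per second, with 1 minute of cooling between them.
2. Change only the rate. Mill fresh leaves at 8, 12 and 15. Do not skip the nearby values, as the optimum can be narrow enough that an error of two adds about 50% to the size.
3. Measure all four powders in the same way. Order them by surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), using bin diameters dᵢ and volume fractions vᵢ that sum to one. Look at the 90th percentile, D90, as well, because leftover pieces of vein will make small subsamples disagree.
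4. Tune the time at the best rate. Keeping four cycles, try each whole-minute length from 1 to 5, and take the shortest beyond which improvement is negligible.
5. Replicate before production. Grind new loads at the preferred rate and the settings on either side. Should size ever stall at a high rate, slow the impactor before lengthening the program.

Do not roast the leaves to help them break, since your reference needs to retain its composition.

These starting settings come from dried root in a single mill, so leaves may have a different optimum, which steps 2 and 5 will reveal. If you later fill the vials further, change vial size or switch species, compare the rates afresh.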